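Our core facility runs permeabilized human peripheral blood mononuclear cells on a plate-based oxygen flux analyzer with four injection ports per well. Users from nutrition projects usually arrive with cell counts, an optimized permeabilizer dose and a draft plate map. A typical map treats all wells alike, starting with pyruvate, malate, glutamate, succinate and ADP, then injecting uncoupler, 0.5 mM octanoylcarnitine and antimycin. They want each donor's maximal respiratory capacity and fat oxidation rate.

1. **Assign separate wells to the two endpoints.** Octanoylcarnitine at this concentration can reduce uncoupled respiration in these cells. The draft map therefore risks understating the maximum, and its late injection cannot quantify fat oxidation.

2. **Leave octanoylcarnitine out of the capacity wells.** Record respiration with ADP, pyruvate, malate, glutamate and succinate, then find the highest uncoupled rate. Spread uncoupler doses across replicate wells, since ports are limited.

3. **Keep the fat oxidation wells coupled.** Start with ADP and 0.1 mM malate, inject octanoylcarnitine, and then inject cytochrome c. Report the last rate minus the starting rate, which removes the contribution of malate alone.

4. **Verify any maximum taken from those wells.** You may add the remaining fuels and uncouple, but compare against otherwise identical wells lacking octanoylcarnitine. A sound coupled rate does not guarantee a full uncoupled one.

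5. **Include a shared control state.** Take extra wells of each type to succinate, glycerophosphate and rotenone with uncoupler. Optimize its dose again, because added fuel can change the requirement and too little can make the rates differ. Matching rates cannot clear the NADH pathway, since rotenone shuts it down.

6. **Compare uncoupled and ADP-stimulated rates.** Expect only a small, variable excess after uncoupling. A clear deficit calls for checking inhibition, drift and uncoupler dose.

7. **Run a pilot plate.** The effect has little documentation and no established size. Inject octanoylcarnitine or vehicle into uncoupled wells, and use the measurement cycles on either side of the injection. Fractional loss is 1 − [(after − R)/(before − R)], where R is the antimycin-resistant rate. Vehicle wells reveal drift. A decline alone does not diagnose a fat oxidation defect.

8. **Prioritize when cells are scarce.** For capacity, take the reading before octanoylcarnitine enters the well. To obtain both endpoints together, first validate early addition in a few paired runs.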